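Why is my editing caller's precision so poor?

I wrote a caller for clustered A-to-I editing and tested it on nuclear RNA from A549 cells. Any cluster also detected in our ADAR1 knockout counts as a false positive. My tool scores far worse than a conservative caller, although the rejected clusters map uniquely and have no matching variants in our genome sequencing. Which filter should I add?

Change your control before adding filters. ADAR2 can maintain nearly half of clustered Alu editing without ADAR1, especially in introns, so your scoring may be punishing sensitivity. Sequence an ADAR1/ADAR2 double knockout and recount G/(A+G) in each well-covered wild-type cluster. A drop of at least 85% means true, essentially no drop means false, and anything between stays ambiguous. Your present knockout measures only ADAR1 dependence. Experience varies between labs, so check whether A-to-G clusters outnumber C-to-T controls in your single knockout and fall to their level in the double.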